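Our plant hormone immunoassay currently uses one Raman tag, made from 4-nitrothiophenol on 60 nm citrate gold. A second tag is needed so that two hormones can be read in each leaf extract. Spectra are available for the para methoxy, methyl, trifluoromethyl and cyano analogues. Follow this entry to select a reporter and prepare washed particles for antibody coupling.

Most people would overlay the spectra and take any compound with a clear band, perhaps methoxy because it seems comfortable in water. That choice can cost most of the gold at the first spin. Thiols strip away stabilizing citrate, and electron donors leave too little charge.

1. Look up Hammett σp first, because positive values predict better charge retention. Shortlist cyano (0.66) and trifluoromethyl (0.54). Methyl (−0.17) is marginal, and methoxy (−0.27) is unsuitable.
2. Select cyano from that shortlist, because its 2225 cm⁻¹ band lies far from nitro's at 1336 cm⁻¹.
3. Prepare a fresh batch from 2.6 × 10¹⁰ particles in 1 mL of 2 mM borate, pH 8.5, and 2 µL of 2 mM reporter in acetonitrile. The ranking has little support outside these conditions.
4. Vortex, rotate for five minutes and pellet for ten minutes at about 5,500 rpm, as your rotor requires, to remove free thiol.
5. Resuspend in 1 mL of the same buffer before judging, since centrifugation exposes weak batches. Accept red colloid whose 539 nm absorbance matches an uncoated control spun alongside it.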